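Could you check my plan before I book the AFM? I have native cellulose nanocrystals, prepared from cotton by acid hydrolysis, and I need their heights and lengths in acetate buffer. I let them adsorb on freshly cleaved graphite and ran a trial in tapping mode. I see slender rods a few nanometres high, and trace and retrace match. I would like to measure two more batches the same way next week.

Go ahead on graphite. That support causes trouble with enzymatically synthesised p-nitrophenyl cello-oligomer sheets, which look round and soft on it and track poorly, even though their height seems plausible. Those sheets belong on mica. Your particles are native nanocrystals from cotton, for which graphite is a suitable support, so you have no reason to switch.

Prepare all three batches identically, keep the tapping force low, and take heights and lengths from isolated rods. Continue checking that trace and retrace agree, and report the support and buffer with your dimensions.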